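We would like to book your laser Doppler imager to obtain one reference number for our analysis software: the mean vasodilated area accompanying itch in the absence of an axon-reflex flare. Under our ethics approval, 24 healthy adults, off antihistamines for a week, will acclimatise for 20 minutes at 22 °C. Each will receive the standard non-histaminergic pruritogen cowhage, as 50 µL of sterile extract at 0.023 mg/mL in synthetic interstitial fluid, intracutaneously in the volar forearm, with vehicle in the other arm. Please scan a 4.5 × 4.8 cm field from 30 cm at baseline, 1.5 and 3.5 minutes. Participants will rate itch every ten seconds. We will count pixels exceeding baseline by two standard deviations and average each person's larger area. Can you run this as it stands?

The number only serves us if these volunteers itch without a flare, so let's check that the procedure delivers that. The washout and acclimatisation are sensible, and the vehicle arm shows us what the needle and fluid do. The early scans should catch a developing flare, and the field is adequate for a small local response.

But cowhage owes its reputation for itch with little flare to its spicules. Their tips lodge around the epidermis and release tiny amounts of the protease mucunain beside superficial nerve endings, mainly exciting polymodal fibres that produce little spreading vasodilation. With 50 µL through a needle, we instead put the enzyme in a dermal bleb. There it meets mast cells, vessels and the mechanically insensitive fibres that drive a wide flare. A protease could activate those mast cells or fibres, so the same substance may no longer be non-histaminergic, and our volunteers will have no antihistamine to mask that. It might also itch less, having largely bypassed its usual targets. The low concentration doesn't settle either point, because we don't know the extract's activity by this route.

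Would we notice? Vehicle subtraction cannot remove a flare caused by the extract, and itch ratings don't identify the pathway. Our pixel count would accept any flare as signal, and a large one could run beyond the field. We could end up with a precise reference for the very response we meant to exclude.

So I wouldn't run all 24 as it stands. I'm confident that the absence of flare is unestablished for this injection, though a flare is only a risk. Let's first book a few volunteers for extract and vehicle, using a wider scan, and proceed only if they itch without vasodilation spreading beyond the vehicle response and the bleb. Otherwise, we amend the approval to use spicules.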